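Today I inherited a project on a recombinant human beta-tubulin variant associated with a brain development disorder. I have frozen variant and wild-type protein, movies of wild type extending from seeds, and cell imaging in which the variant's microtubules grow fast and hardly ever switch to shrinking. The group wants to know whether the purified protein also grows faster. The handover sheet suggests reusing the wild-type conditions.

Fast growth with rare catastrophes hints at favored assembly, so those conditions could fill my chamber with free polymer. I'll first titrate pure variant down to well below where wild type stops growing. If their usable ranges are separate, I'll compare slopes of growth rate against concentration.

If nothing is measurable, I'll run a 1:1 blend against wild type at matching totals, keeping half of each total below wild type's growth threshold. Blending has only slim support, from yeast, so I'll verify that the wild-type half fails alone and attribute the rates only to the blend.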